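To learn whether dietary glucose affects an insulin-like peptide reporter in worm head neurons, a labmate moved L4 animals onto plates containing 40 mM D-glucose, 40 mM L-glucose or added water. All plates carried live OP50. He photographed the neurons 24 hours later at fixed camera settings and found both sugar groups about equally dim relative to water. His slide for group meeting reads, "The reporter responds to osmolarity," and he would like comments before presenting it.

The slide should read, "Both glucose forms lower the reporter, and the cause is unresolved." L-glucose tests whether the sugar has to be metabolized. It cannot establish an osmotic cause by itself, because it is a reducing sugar just as D-glucose is, and it can provoke the same biological response. His images would look the same whether the neurons were responding to solute load or to glucose itself.

Equimolar sorbitol, a nonreducing sugar alcohol, separates those possibilities. He should repeat the experiment this way.

1. Prepare water, D-glucose, L-glucose and sorbitol plates together. Spread 400 µL of water or 1 M stock on each 10 mL plate, giving about 40 mM solute, and dry for a day before seeding.

2. Expose L4 animals for 24 hours and image as before, using independent batches.

3. Label the group means W, D, L and S. Estimate S − W for the osmotic contribution, L − S for the nonosmotic contribution common to both glucoses, and D − L for the contribution unique to D-glucose. These sum to D − W, and interpreting them separately assumes that the effects add. Give each a confidence interval.

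4. Test both glucoses directly against sorbitol. Merely finding no significant difference between sorbitol and water is weak evidence.

5. Read the pattern. Similar dimming with all three solutes supports his original slide. Dimming with both glucoses but not sorbitol favors an action of glucose that needs no metabolism. Should only D-glucose act in the repeat, metabolism or stereospecific recognition is likely involved.

6. Repeat on killed OP50 with sorbitol still included, since live bacteria can use both it and D-glucose. Bring in an unrelated osmolyte if sorbitol gives no clear answer.

Even a clean outcome assumes that sorbitol imposes a comparable osmotic load. It also would not demonstrate glycation, which is a possible explanation requiring its own test.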